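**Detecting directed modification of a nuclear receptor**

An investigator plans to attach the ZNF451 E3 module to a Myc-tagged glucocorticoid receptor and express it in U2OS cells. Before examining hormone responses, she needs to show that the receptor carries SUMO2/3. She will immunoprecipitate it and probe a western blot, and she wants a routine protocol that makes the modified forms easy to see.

Most people would begin by adding MG132, because SUMO chains can mark a protein for destruction by the proteasome. That precaution can cost signal. When the module is fused to p53 in HEK293 cells, 20 µM MG132 for 4 hours decreases the SUMO2/3 detected on fusion captured from cleared lysate. Whether a receptor in U2OS cells follows suit is an open question, and findings with proteasome inhibitors are mixed across laboratories. The choice therefore needs a direct test.

Prepare four samples: vehicle and MG132, each extracted with standard buffer and with hot SDS. The denaturing extraction matters because any conjugates that become insoluble are lost when an ordinary lysate is centrifuged. Dilute the SDS, immunoprecipitate the receptor, and express its SUMO2/3 signal relative to its Myc signal.

When the drug increases this value, as expected if the proteasome is consuming the conjugates, include it. When the value decreases in standard buffer alone, make hot SDS the routine extraction. When it decreases in both or does not move, work without MG132.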